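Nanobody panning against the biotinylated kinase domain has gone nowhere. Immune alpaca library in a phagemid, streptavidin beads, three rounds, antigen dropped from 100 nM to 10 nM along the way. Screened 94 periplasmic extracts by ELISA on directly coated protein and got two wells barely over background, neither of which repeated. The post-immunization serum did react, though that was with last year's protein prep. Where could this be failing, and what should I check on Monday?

My best bet is the antigen, either how it is presented or the prep itself. You selected on soluble protein but screened on plastic, where kinase domains often unfold, and nanobodies mostly recognize folded epitopes. The serum result only vouches for last year's prep.

On Monday, coat both preps directly, if any old protein remains, and capture the biotinylated one on neutravidin at about 2 µg/mL. Test immune and preimmune serum against each, plus polyclonal phage from the library and every round. Include neutravidin-only, streptavidin-only and blocker-only wells.

- If phage signal rises only on captured antigen, the screen was the problem. Rescreen rounds two and three in that format.
- If serum recognizes only the old prep, suspect the new protein. Compare constructs and check folding by size exclusion and thermal shift. Do this even if serum reacts, since it can also recognize unfolded protein.
- If serum binds coated but not captured antigen, suspect poor biotinylation. Confirm with a streptavidin gel shift or bead pulldown, and remove free biotin. Heavy lysine labeling can also mask epitopes, so aim for one or two biotins per molecule or use an AviTag.
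- If phage bind streptavidin alone, bead binders took over. Deplete on bare beads and alternate with neutravidin plates.
- If phage bind coated antigen but extracts don't, check expression and detection with an anti-tag blot and a known nanobody.

Also run colony PCR on 20 clones each from the library and round three. Most should have full-length inserts, and a fall suggests empty clones outgrew the binders.

If nothing enriched, repan from the original library with validated antigen, at 100 nM for two rounds, kept cold in the kinase's preferred buffer. Block with biotin-free BSA rather than milk, and run no-antigen beads alongside, looking for at least tenfold more output with antigen. If that fails, check the serum's heavy-chain-only IgG response before rebuilding the library or boosting.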